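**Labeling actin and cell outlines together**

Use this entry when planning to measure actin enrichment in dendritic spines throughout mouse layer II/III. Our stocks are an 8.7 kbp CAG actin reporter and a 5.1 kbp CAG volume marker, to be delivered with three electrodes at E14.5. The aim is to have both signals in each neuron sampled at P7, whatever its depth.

In mouse cortex, the larger of two plasmids labels superficial neurons and the smaller labels deeper ones as well, despite a shared promoter and equal molarity.

1. Compare total plasmid lengths. Mixing our stocks unchanged leaves a group of cells, deeper on average, with an outline but no actin signal.
2. Enlarge the volume marker to about 8.7 kbp with noncoding DNA, because matching sizes largely prevents this. Save the short version for intentionally staggered labeling.
3. Inject the matched plasmids at 2 μg/μL each, which keeps them equimolar and within the 4 μg/μL total limit.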